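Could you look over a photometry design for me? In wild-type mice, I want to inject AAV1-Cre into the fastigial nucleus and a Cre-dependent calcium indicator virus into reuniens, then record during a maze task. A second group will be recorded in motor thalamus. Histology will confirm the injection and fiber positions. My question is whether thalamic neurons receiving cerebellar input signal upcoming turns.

Your reuniens signal might come from cells with parabrachial input. In Ai14 mice, cerebellar nuclear injections of AAV1-eGFP-Cre tend to infect some parabrachial neurons even when placement looks perfect, so your two-virus design needs checking too. Repeat your fastigial injection in reporter mice and examine the whole ipsilateral parabrachial nucleus and its outputs. Positive cells in that nucleus could also reflect real cerebellar input, so trace retrogradely from reuniens as well. Proceed with motor thalamus, an established target, and call the reuniens neurons cerebellar recipients only once that tracing supports it.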